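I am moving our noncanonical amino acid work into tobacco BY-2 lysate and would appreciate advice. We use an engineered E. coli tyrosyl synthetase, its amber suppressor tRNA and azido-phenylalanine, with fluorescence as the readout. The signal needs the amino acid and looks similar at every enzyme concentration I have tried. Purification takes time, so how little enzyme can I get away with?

First find out what happens with none. This lysate can suppress amber using 4-azido-phenylalanine and your tRNA alone, most likely through its resident synthetases. Your observations therefore fit inactive or masked enzyme as well as surplus enzyme.

Repeat the titration in replicate with purified protein and a true zero that retains every other ingredient. Include wells without analogue, without templates, and with a reporter lacking the amber stop. Take the template-free reading off all values. At each dose, subtract the zero-enzyme signal and divide by the stop-free reporter signal. Your enzyme earns credit only where this gain is reliably above zero.

If even the zero approaches the reference, reduce analogue or tRNA and titrate again. You can also try O-propargyl-tyrosine, provided your enzyme accepts it, with the same omissions.

Little evidence exists on how widely the host route operates, so recheck each lysate. If you only want modified protein, you might need no enzyme at all, but confirm by mass spectrometry that the analogue is present at the intended site and check for it elsewhere.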